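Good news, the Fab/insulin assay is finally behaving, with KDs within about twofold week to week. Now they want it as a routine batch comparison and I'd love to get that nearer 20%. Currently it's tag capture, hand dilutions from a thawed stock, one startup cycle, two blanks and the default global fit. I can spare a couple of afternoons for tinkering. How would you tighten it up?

I'd start with insulin handling, since any concentration error goes straight into KD and dilute insulin readily sticks to plastic. Make single-use aliquots of one stock quantified by A280, then dilute in low-binding tubes with buffer containing 0.05% Tween 20, using transfers of at least 20 µL. If Fab is your analyte, treat it likewise and measure every batch.

Spend the first afternoon on the method. Use three to five full startup cycles, a blank every four or five cycles, and consistent capture giving an Rmax around 20 to 50 RU. Run five or six concentrations spanning 0.1 to 10 times KD at 50 µL/min, repeating a middle one last. Allow enough dissociation for at least a 10% drop. Keep the global 1:1 fit, with fixed windows and the bulk term at zero if referencing is clean.

On the second, run three independent dilution series. Scatter mainly in ka points to concentration, while scatter in kd suggests drift or rebinding. If the captured ligand is leaking away, switch to biotin capture or covalent coupling. Antigen binding may itself release a singly His-tagged Fab, which blanks can't correct. If higher concentrations sag or end below baseline despite a clean reference channel, fit the phases separately, cutting association before the downturn and giving dissociation a free offset.

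For routine use, run an aliquoted reference batch alongside every test and report the KD ratio, which cancels much of the weekly variation and is your best route to 20%. Track Rmax per captured RU too, since KD can miss inactive ligand, and set provisional acceptance limits after about six runs.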